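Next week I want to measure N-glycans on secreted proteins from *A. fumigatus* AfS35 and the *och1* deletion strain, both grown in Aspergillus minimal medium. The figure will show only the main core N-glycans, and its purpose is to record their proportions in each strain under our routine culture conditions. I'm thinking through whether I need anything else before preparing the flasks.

The medium would matter if I were looking for the extra glycans that require Och1, since the parent shows those in Sabouraud broth and not in minimal medium. But my figure covers only the main core N-glycans, and minimal medium is adequate for those. Rich broth would add work and background without helping me describe our routine cultures.

I'll grow both strains in minimal medium as planned, take the same amount of secreted protein from each, run a medium blank, and calculate the proportions of the core peaks.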